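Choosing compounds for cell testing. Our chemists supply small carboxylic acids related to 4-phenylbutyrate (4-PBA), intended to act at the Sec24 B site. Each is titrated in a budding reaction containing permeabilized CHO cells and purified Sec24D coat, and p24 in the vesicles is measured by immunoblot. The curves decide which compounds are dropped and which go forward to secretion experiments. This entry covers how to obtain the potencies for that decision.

1. **Make chloride buffer.** Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. B88 and KHM contain about 110–160 mM acetate, which binds the B-site arginines that recognize export signals and these compounds. For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate), so a useful weak compound could look inactive and be discarded.

2. **Close the other routes for acetate.** Cells may be permeabilized in KHM, but wash and resuspend them in chloride buffer. Keep coat proteins in chloride, and balance sodium salts of compounds with NaCl. Otherwise these additions bring the competitor back.

3. **Assemble the reactions.** Per 100 µL, use cells containing 25 µg protein, 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system and the compound. Incubate for only 10 minutes at 37°C to limit contamination from post-ER membranes.

4. **Anchor the scale.** Sec24D L750W defines complete blockade. Include 10 mM 4-PBA as a reference, which should roughly halve p24 packaging.

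5. **Check the membranes.** Use ribophorin I and a reaction without coat. Calnexin, BiP, GRP94 and ERp57 are unsuitable because blockade increases their relative packaging severalfold.

6. **Correct for yield, then rank.** Blocking the site reduces vesicle production, which exaggerates raw cargo loss. Divide each p24 treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that they change together. Rank compounds on the corrected curves.

7. **Retest compounds rejected in acetate.** Neither acetate's affinity nor the size of its effect on budding is established, so old potencies cannot be converted by calculation. To gauge the interference, run chloride and acetate at equal ionic strength, each with and without 4-PBA.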